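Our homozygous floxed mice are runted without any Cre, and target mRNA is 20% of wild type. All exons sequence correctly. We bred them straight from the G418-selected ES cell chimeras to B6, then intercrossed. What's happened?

You've most likely made a hypomorphic allele by leaving the neo cassette in. The ES cells needed it for G418 selection, and breeding to ordinary B6 wouldn't remove it unless it was self-excising. An intronic neo can divert transcripts through cryptic splice sites, terminate them early or interfere with transcription, giving low mRNA despite perfect exons.

Check the targeting map, then PCR across the junction between neo and the adjacent intron, using DNA from wild types, heterozygotes and homozygotes. Heterozygotes should have roughly 60% of normal mRNA if the defect acts in cis. RT-PCR from an upstream exon into neo may also reveal fusion transcripts.

If neo is flanked by FRT sites, cross to a germline Flp deleter, such as FLPe or FLPo on B6. Use heterozygous breeders, since the runts may breed poorly. Confirm excision and both loxP sites, then backcross to remove Flp and establish transmission, as the first generation can be mosaic. Intercross and check that growth and mRNA recover, allowing about nine months overall. If it's a three-loxP design, use partial excision with EIIa-Cre and screen for mice that lose neo but keep the exon. If neo has no flanking sites, you'll need CRISPR removal or a new allele.

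If neo is already gone, or removing it doesn't help, the next suspect is a loxP site disrupting a splice signal, promoter or enhancer. Sequence around both insertions and run RT-PCR across the floxed region. Abnormal products point to splicing, while reduced pre-mRNA suggests impaired transcription. Either usually means repositioning the site.

Hold off on Cre experiments for now, because your controls already have a whole-body knockdown. Give the runts wet food on the cage floor and wean them later if needed. It's also worth freezing sperm from this line, since a viable hypomorph can be valuable, especially if the null is lethal.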